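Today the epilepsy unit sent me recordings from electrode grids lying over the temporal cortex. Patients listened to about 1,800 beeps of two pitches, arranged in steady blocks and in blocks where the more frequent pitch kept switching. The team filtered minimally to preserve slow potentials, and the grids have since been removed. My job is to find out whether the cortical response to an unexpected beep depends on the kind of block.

I cannot record more, so how many beeps can I keep? The usual requirement of five identical predecessors would leave perhaps 55 per tone type and block type. That should show a mismatch response, but its change between blocks is smaller and carries about double the error. Residual drift makes a false negative likelier still.

I will therefore accept any pitch change after at least two identical beeps, with each run's third beep as my standard. That should roughly double my trials. I will tally the four cells after rejecting artefacts and calculate each patient's error as σ√(1/n₁ + 1/n₂ + 1/n₃ + 1/n₄), with σ the single-trial noise.

This goes into the plan as primary, with five as a sensitivity check. Similar effects with wider confidence intervals under five would point to too few trials. I will also equate preceding run lengths between blocks, in case repetition explains the difference. The case for two comes from a single scalp paradigm, so I need those comparisons before trusting it on grids.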